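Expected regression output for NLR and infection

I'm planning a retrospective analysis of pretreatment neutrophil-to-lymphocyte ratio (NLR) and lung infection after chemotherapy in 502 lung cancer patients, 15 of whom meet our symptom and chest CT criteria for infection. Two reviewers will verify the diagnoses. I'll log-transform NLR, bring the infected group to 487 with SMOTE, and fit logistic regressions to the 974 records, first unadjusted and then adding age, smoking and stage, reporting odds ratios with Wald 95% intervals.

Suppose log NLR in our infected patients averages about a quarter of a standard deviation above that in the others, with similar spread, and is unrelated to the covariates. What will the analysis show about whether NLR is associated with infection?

Your precision is set mainly by the 15 infected patients. With 15 against 487, the standard error of the group difference is about √(1/15 + 1/487) = 0.26 standard deviations. A difference of 0.25 therefore gives z near 0.95 and p near 0.34. The odds ratio would be roughly 1.3 per standard deviation of log NLR, with a 95% interval of about 0.8 to 2.1.

Could the synthetic cases change that verdict? Here they would, because they make up 472 of the 487 infected records. SMOTE interpolates among the same 15 people, roughly preserving their mean while adding no independent information, yet the regression counts each record as a new patient. The apparent standard error falls to about √(2/487) = 0.064, a quarter of its proper size, and z rises to about 4. Interpolation also narrows the infected group's spread, which can nudge the odds ratio up. Adjusting for covariates unrelated to NLR won't repair this, and neither will verifying the diagnoses.

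Fit the model to the original 502 patients instead, preferably using Firth's method, and keep adjustment minimal with so few events.

As planned, your analysis will probably show an odds ratio near 1.3, an interval of roughly 1.15 to 1.5 and p below 0.001, with broadly similar adjusted results. That significance is an artefact of SMOTE, and your real patients leave the association unresolved.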